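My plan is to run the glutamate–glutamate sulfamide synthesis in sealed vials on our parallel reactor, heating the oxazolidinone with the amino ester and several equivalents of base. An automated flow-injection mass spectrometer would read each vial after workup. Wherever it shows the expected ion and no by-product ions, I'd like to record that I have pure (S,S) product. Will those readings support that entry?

They won't. This chemistry can produce a diastereomer mixture, and both isomers give my expected ion. I need HPLC or NMR on crude and purified material, spiked with a reference made using one (R)-glutamate partner to prove that I can resolve the pair. Any extra NMR signals get compared with that reference before I dismiss them. Vials showing only one diastereomer can then be logged. Should I find both despite enantiopure starting esters, my first move is the full sulfamoyl chloride route (activation without base, brief mild coupling, room-temperature hydrolysis), followed by a fresh ratio measurement.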